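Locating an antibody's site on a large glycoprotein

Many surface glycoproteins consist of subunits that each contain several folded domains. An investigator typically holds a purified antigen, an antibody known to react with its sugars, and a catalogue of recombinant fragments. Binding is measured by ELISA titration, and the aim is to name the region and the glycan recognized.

Assay the whole protein, its subunits and every individual domain in parallel. Subdividing only the positive subunits seems economical, but can discard the answer, because an unreactive subunit may contain a domain that binds strongly by itself. Using one expression host does not prevent this. Its cause and frequency remain unknown, and a control antibody vouches only for its own epitope.

Next establish what is recognized. Binding that survives denaturation and reduction but declines after PNGase F digestion, relative to mock treatment, implicates glycans.

Regard a reactive domain as provisional. Eliminate each of its N-linked sites in turn, whether oligomannose or complex, and calculate:

Relative binding = mutant area under the curve / wild-type area under the curve.

Values well below one suggest contacts, while values above one may reflect lost shielding.

A fragment can present sugars that are dispensable on the complete molecule. The assignment therefore requires repeating candidate mutations, separately and in combination, in the intact soluble antigen, and testing a version without the region. Epitopes that bridge protomers may appear in no fragment and must be mapped on the assembled protein.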